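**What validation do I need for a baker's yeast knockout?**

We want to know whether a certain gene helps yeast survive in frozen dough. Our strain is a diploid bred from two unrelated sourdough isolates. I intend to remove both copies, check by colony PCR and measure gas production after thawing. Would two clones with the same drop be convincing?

Compare each clone's whole genome with its immediate parent's first. Sequence them, find the parent's heterozygous positions and plot the fraction of reads carrying the alternate allele. Long stretches at 0 or 1, rather than 0.5, mean heterozygosity has been lost.

Colony PCR cannot see this, and both clones could share it. It can span most of the chromosome in every recovered *KSR1* null of SC5314-derived *Candida albicans*, so your strain deserves a check. Such a change would confound any drop in gas. Make your dough with clones that retain the parent's heterozygosity and look otherwise clean.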